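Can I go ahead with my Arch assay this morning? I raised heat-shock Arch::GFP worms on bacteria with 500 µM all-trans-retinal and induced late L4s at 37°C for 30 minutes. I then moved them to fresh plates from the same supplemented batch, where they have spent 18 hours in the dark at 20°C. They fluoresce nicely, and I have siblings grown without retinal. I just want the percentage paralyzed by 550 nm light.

Yes, run it as planned. Trouble arises when worms leave retinal around the time of heat shock, because their free supply seems to fade within about 6 hours while Arch takes about 12 to become fully effective. Your fresh plates were supplemented, so retinal was available as the protein accumulated, and 18 hours is within the usual testing window. Illuminate at roughly 11–16 mW/mm², calculated as power divided by illuminated area. Report the percentage that stop beside the percentage for your siblings without retinal. No extra feeding step is needed.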